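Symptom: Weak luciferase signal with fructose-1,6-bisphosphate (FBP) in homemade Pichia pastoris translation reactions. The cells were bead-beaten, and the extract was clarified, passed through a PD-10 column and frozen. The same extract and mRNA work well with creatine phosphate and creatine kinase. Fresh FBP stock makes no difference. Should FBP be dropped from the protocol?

First remake the extract without gel filtration or dialysis. FBP depends on the extract's glycolysis, and the column probably removes small molecules that this pathway needs, whereas the creatine system is self-contained. Desalt one portion for comparison, then test both sources in both portions at 20 mM with 35% extract, one reporter and no-template controls. In unfiltered Pichia extract, FBP can yield about twice as much as creatine phosphate. Evidence is limited, so confirm with independent batches. Adding NAD and phosphate back appears to be no substitute, and NAD can lower unfiltered yields.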